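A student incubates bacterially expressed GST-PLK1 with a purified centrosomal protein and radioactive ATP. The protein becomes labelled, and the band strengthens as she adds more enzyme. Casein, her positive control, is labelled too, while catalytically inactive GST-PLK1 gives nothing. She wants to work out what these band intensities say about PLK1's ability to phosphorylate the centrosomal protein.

In the linear range, at fixed substrate concentration, background-corrected signal is proportional to active enzyme E, time t and an efficiency k. For the candidate and casein:

C = E × t × k(candidate), and S = E × t × k(casein).

Both efficiencies belong to the preparation. A GST fusion can have an appreciable k(candidate) where the free kinase has none detectable, with k(casein) unchanged. Casein labelling therefore proves only activity. The inactive mutant sets E to zero under either explanation, and repeating the experiment merely remeasures the fusion.

Division cancels E and t:

R = C/S = k(candidate)/k(casein).

Comparing R across enzyme forms thus isolates specificity. She should cleave half her stock, remove GST and protease, mock-treat the rest, and check both on a gel. She should then assay these and His-tagged PLK1 on both substrates at matched molarity, time and exposure.

Similar ratios, with her blank mutant, support direct phosphorylation in vitro. If C vanishes while S persists, labelling depends on the tagged preparation. If both vanish, she should suspect damaged enzyme.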